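When a function requires several steps, evidence of the first tends to overstate completion of the last.

Hydra cells, for example, drink by forming cups that close into vesicles. Gadolinium makes cups more plentiful without a detectable gain in dye-filled vesicles. Whether the cups abort or the dye escapes detection is unresolved, but counting cups overpredicts the observed yield.

Similarly, after some drug treatments, Leishmania parasites may look alive by staining, although their cultures mostly fail to regrow. The stain tests membrane integrity, and division needs much more. Why some lines recover better is not understood.

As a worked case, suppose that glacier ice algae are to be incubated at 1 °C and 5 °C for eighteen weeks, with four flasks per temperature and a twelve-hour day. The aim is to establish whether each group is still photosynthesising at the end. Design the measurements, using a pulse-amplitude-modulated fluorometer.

Dark-adapted Fv/Fm occupies the position of the cups and the stain, and electron transport that of vesicles and regrowth. Relying on the ratio could therefore pass both groups wrongly. After prolonged incubation it can remain near 0.5, as in active field material, although transport is unmeasurable.

Follow each Fv/Fm reading with a rapid light curve on the same sample, beginning at day zero and initially weekly. Use nine 20-second steps spanning saturation. At each irradiance E, calculate Y = (Fm′ − F)/Fm′ and relative transport as 0.5 × Y × E. Where there is a response, fit its maximum and compare it with the starting value. Describe a group as active only if transport is measurable. With Fv/Fm alone, state only that variable fluorescence persists.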